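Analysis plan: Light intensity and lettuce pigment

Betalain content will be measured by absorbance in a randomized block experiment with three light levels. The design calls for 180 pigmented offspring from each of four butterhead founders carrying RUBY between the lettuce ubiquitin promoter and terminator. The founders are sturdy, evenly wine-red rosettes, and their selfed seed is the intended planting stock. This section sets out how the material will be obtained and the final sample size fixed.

We will pollinate every founder with wild type from its first flower, using donors sown at staggered dates. Crossed heads will be tagged and harvested about two weeks later. Selfing alone would probably supply just 0–50 seeds per founder, because lettuce this red appears largely male sterile despite healthy growth and yellow pollen. Replication will be fixed only after filled seed is counted. We anticipate tens of cross progeny per line, half of them pigmented if there is one insertion. If 180 remains essential, we will add a generation of crossing or remake the lines with a weaker cassette.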